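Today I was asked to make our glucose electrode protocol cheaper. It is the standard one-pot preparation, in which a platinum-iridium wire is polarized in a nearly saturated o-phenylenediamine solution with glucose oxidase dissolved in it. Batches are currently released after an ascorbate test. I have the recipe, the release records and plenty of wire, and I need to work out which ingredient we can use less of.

Cutting the monomer is tempting, since the film would still seal and there would be more enzyme per monomer molecule. But that ratio does not tell me what gets trapped. A large dilution could leave only a few percent of the glucose response, and our release test would pass every batch.

So I will hold the monomer at 300 mM and try taking the enzyme from 5 down to 1 mg/mL, which may cost no signal. Any later monomer cuts will be gradual, with undiluted controls made the same day. The literature points both ways on this, and I need to see how our setup behaves.

For several electrodes per recipe, I will fit a full glucose curve to J = Jmax/(1 + KM/[glucose]) and compare Jmax/KM. Dividing the glucose slope by the peroxide slope will help me distinguish missing enzyme from poor detection. The deciding number will be ascorbate current over glucose current at 1 mM each, and lower is better. That number belongs in our release test as well.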